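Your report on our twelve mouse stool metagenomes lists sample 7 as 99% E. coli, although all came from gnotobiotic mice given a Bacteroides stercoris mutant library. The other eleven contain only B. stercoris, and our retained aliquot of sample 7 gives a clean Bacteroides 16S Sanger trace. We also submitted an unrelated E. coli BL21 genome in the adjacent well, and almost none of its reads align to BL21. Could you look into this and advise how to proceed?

This looks most like a swap between sample 7 and your BL21 submission. They were in adjacent wells, each gave an unexpected result, and your retained aliquot argues against E. coli overgrowth in that mouse. Simple spillover wouldn't explain the missing BL21 reads. I can't confirm it from these results alone, but the existing data should settle it.

The quickest check is to map the reads labelled BL21 to B. stercoris and your transposon, and those labelled sample 7 to BL21. If the former are B. stercoris with transposon junctions and the latter match BL21 with almost no variants, it is a reciprocal swap. The submission sheet, plate map and index assignments should then be compared to find where it happened and whether other wells were affected.

If the records show an indexing or labelling error, the files can be reassigned and both reports corrected. Check that the true sample 7 has enough depth and had the same library preparation as the other eleven, since it may have been processed as an isolate. If it doesn't, or the reads are mixed or untraceable, resequence from your retained aliquot alongside fresh BL21 DNA.

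Meanwhile, please leave both datasets out of your analysis and keep the aliquot frozen. You can carry on provisionally with the other eleven.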